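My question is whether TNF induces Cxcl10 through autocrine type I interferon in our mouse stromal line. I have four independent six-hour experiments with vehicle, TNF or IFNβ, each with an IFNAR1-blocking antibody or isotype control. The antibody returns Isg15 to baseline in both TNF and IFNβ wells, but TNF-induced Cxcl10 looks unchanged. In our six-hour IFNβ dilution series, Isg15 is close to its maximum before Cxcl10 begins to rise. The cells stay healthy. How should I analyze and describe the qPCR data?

Your dilution series shows that Isg15 responds to less interferon than Cxcl10 does, which makes it a demanding test of the antibody. A control transcript gives false reassurance when the gene of interest is the more sensitive of the two and stays saturated on the signal that escapes blockade. Your genes fall in the opposite order. With Isg15 at baseline in the TNF wells themselves, any remaining interferon activity is below what Cxcl10 responds to. Keep your antibody dose and analyze the data in the ordinary way.

1. Inspect the melt curves and no-template controls, and make sure that treatment has not shifted your housekeeping genes.

2. Average the technical wells and subtract the housekeeping Ct from each target Ct. Treat each independent experiment as one observation, giving four per condition.

3. Obtain ΔΔCt for TNF relative to its matching vehicle, once for isotype and once for blocking antibody. Do the statistics on this scale, and use 2^(−ΔΔCt) to display fold changes.

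4. Compare the two sets of Cxcl10 values with a t test paired by experiment. Give the difference and its 95% confidence interval, since a large P value alone does not show that the responses match. State the largest reduction that the interval allows.

5. Present Isg15, the IFNβ controls and the dilution series alongside Cxcl10, showing the individual experiments.

If the interval is tight around no difference, you can write: "IFNAR1 blockade abolished Isg15 induction without reducing Cxcl10 induction, supporting a route from TNF to Cxcl10 that does not require the type I interferon receptor." Limit the statement to this line and the six-hour time point. If the interval is broad, say that the estimate is imprecise, and use the observed variation to size a follow-up.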